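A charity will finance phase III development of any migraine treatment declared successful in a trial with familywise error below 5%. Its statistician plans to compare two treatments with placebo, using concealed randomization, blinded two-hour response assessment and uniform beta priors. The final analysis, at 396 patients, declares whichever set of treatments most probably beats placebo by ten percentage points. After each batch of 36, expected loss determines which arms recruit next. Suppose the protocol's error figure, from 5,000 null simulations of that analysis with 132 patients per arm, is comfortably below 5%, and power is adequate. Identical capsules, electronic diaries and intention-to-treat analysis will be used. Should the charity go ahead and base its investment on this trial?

The charity's condition concerns how often this trial would declare an ineffective treatment successful, so we need to ask what the simulated figure actually measures. It describes the final rule applied to three fixed groups of 132. In the real trial, accumulating outcomes determine recruitment after every 36 patients, so group sizes depend on the same chance fluctuations that drive the final comparison.

Imagine that neither drug works. If placebo starts unusually badly and then receives fewer patients, its low estimate has less opportunity to recover, flattering both treatments. A treatment that starts luckily may instead receive more patients and drift back towards the truth. The net effect depends on the loss function, so error could rise or fall. Having only one final analysis does not settle this, and neither does being Bayesian: a posterior can remain valid under adaptive allocation while the decision's false-positive rate changes.

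Does the ten-point margin protect us anyway? With a 25% response rate and 132 patients per arm, the standard error of a difference is roughly five points. The margin is therefore only about two standard errors, close enough for changes in allocation to matter.

Other worries carry less weight. Five thousand simulations give a standard error of roughly 0.3 percentage points near 5%, which is adequate for a comfortable pass. Uniform priors have little influence at the planned size. Concealment, identical capsules and blinded assessment guard against bias, but cannot make the simulation match the design.

I would advise the charity not to commit on this figure. The one change is to simulate the complete adaptive procedure, across plausible placebo rates and including cases where only one treatment works, tightening the success rule and rechecking power if necessary. I am confident that error control has not been demonstrated, although the trial may yet prove to meet it.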